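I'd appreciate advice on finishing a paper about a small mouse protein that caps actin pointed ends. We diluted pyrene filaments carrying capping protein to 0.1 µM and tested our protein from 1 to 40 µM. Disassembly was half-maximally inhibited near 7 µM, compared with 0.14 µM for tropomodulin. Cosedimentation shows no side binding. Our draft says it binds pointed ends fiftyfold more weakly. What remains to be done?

Hold that sentence until you have measured elongation. Even without side binding, 7 µM describes only protection against subunit loss. A protein this far behind tropomodulin in disassembly can equal or beat it at blocking growth.

1. Prepare a new dilution series beginning near 2 nM and reaching micromolar levels. This matters most, because growth inhibition could already be saturated at your current lowest dose.
2. Combine each dose with seeds made from 0.8 µM F-actin and 8 nM capping protein. After incubation, supply 2 µM G-actin (8% pyrene) in polymerization buffer. Treat tropomodulin identically.
3. Normalize initial slopes to seeds without either protein. Fit r = 1 − A·c/(K + c), where c is dose, A is maximal inhibition and K is the apparent dissociation constant.
4. Check monomer binding by sedimentation velocity, barbed-end growth by microscopy, and nucleation at high doses.

Relabel 7 µM as a half-maximal inhibitory concentration. If K is tens of nanomolar, describe a potent growth blocker that protects weakly against loss. Precedent is limited to one family in vitro, so weakness in both assays remains possible.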